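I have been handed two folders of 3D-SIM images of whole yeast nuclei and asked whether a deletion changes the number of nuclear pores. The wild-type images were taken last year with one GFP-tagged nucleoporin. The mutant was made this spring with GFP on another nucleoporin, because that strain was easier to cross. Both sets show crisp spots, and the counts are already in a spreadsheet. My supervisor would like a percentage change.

Different tagged nucleoporins can give reproducibly different pore counts, even when equally bright or from one subcomplex. Comparing these folders would therefore mix the deletion's effect with the marker's. I need a wild type carrying the mutant's exact tag, with its baseline measured over independent replicates beside last year's strain. In every experiment I will image the mutant and this control at the same cell cycle stage, divide each nucleus's pores per area by that experiment's control mean, and report those ratios. The evidence comes only from fission yeast, so the paired wild types will show our own offset.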